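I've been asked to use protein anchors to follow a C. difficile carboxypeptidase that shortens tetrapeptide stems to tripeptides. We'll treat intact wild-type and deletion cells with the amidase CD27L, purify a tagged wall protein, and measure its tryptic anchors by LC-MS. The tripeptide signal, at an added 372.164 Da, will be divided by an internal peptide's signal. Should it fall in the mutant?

Unequal expression is the obvious concern, but the internal peptide corrects for it. What bothers me is letting one size stand for one product. A chain shorter at one end and longer at the other can score identically. Transcription mappers meet this when RNA from a later start overruns a stop and is mistaken for RNA from an earlier start.

Here, a tetrapeptide missing its first alanine would score as tripeptide. I'd be counting the carboxypeptidase's substrate as its product. The signal might stay level or even rise in the mutant, and I'd wrongly dismiss the gene.

So I can't promise a fall. Stems that CD27L releases from intact cells can begin at D-Glu, though what removes L-Ala is unresolved, and this mass most likely has alanine last. I'll fragment it in both strains, checking for Glu loss (129.043 Da) with alanine retained and for C-terminal alanine loss (89.048 Da). If they confirm trimming, I'll count it as tetrapeptide-derived and follow the alanine-free 301.127 Da stem as the shortened form.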